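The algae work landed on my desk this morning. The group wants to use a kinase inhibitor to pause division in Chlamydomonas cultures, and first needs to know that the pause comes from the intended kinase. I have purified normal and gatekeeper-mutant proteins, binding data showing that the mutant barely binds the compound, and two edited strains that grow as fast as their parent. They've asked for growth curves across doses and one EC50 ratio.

Can one ratio answer this? It assumes that the edit changed only drug binding. Yet these strains might have lost half their kinase activity and kept dividing by leaning on another kinase. Should our compound inhibit that one too, the mutant-to-parent ratio could sink to one or below, and I'd wrongly dismiss the target.

So I need turnover of a separate substrate by each protein, without inhibitor and corrected for enzyme amount. I also need to learn which paralogs or coexpressed pathway kinases the compound hits, beginning with small-gatekeeper ones.

That tells me what else goes on the plates: something selective for the likely stand-in, and a second target inhibitor that misses both the stand-in and the mutant enzyme. An unrelated growth inhibitor will reveal general frailty. I'll repeat everything independently and build confidence intervals from the log ratios.

Clear resistance specific to the target inhibitors would support our assignment. Extra sensitivity to just our compound and the stand-in's inhibitor would suggest compensation without confirming the target. I know of no evidence for this in algae, so I'd test whether restoring full activity erases that sensitivity.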